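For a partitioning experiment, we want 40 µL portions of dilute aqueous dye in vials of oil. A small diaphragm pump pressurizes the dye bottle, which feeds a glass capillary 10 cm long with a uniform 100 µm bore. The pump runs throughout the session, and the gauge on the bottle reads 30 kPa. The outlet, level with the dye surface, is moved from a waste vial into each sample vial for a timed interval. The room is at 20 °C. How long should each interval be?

The pump is already running when each collection begins, so the gauge shows the pressure that actually drives the liquid. Steady-flow estimates become misleading when a motor is powered for only milliseconds and probably spends most of the pulse pressurizing its tubing. In that case, one seeks the smallest repeatable drop with maximum drive and short pulses. No such start-up occurs within these collections, so the usual Poiseuille calculation applies.

Consider a cylinder of liquid of radius s inside a capillary of radius r and length L. In steady flow, the pressure force on its ends balances the viscous drag on its side:

ΔPπs² = −2πsLη(du/ds).

Here η is viscosity and u is velocity. Integrating with zero velocity at the wall gives

u(s) = ΔP(r² − s²)/(4ηL).

Summing this velocity over the cross section gives the flow rate,

Q = πr⁴ΔP/(8ηL).

Since Q is constant, a collection lasting t contains V = Qt.

First, insert r = 5 × 10⁻⁵ m, L = 0.10 m, η = 0.001 Pa·s and ΔP = 30,000 Pa. The predicted flow is about 0.74 µL/s.

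Second, check the assumptions. The mean speed is about 0.09 m/s and the Reynolds number is about 9, so flow is laminar. For an interfacial tension γ of 0.05 N/m, the opposing capillary pressure is at most 2γ/r, or 2 kPa, and it becomes much smaller as a drop grows. It is a minor correction.

Third, divide the target volume by the flow rate. A 40 µL portion takes about 54 seconds.

Finally, weigh a few vials before and after a timed collection, expecting a gain near 40 mg. This check matters because a 2% error in the bore produces about an 8% error in flow. Multiply the interval by the ratio of target mass to measured mass, and fill the remaining vials at the same pressure.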